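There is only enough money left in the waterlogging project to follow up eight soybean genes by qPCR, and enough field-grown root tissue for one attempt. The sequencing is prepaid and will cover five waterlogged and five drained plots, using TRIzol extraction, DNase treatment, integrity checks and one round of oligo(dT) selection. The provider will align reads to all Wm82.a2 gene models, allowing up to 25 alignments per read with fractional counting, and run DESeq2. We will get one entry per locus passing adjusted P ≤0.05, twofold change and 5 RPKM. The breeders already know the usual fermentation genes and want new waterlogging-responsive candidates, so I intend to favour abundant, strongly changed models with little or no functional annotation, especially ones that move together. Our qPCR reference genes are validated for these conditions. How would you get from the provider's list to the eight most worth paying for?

Abundant, unannotated models that move together could be a new stress programme, but that is also how leftover ribosomal RNA would look in this pipeline. One round of oligo(dT) selection leaves some rRNA behind, and a plant annotation can include small supposed genes lying over ribosomal repeats or their fragments. With up to 25 alignments allowed, the same pool of reads can be shared among many such models. Each then appears as a separate locus, with no known protein function and an almost identical response. Pieces of mitochondrial or plastid DNA in the nuclear genome can do the same.

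The provider's filters would not protect you. Even a fraction of the rRNA signal can easily exceed 5 RPKM. Five plots per treatment should deal with random differences in carryover, but waterlogging could lower the amount of messenger RNA relative to rRNA, making carryover consistently higher in that group. DESeq2 would reasonably call that significant. DNase and integrity checks make genomic DNA and degradation less worrying, but neither removes intact rRNA.

Your validated references would not rescue the choice either. Primers for such a model would probably measure the ribosomal pool, and the apparent induction could vanish in unselected RNA, taking your only tissue with it. I can't say that your list will contain these models, but I am fairly sure your ranking would push them to the top if it does.

Ordinary soybean duplicates are a smaller problem. Shared reads can make both copies look responsive when only one is, but there is usually still a real response to follow.

Before ranking anything, I would download the transcript sequences for the listed models and BLAST them against soybean rRNA, including the full 45S unit and 5S, both organelle genomes and the nuclear genome. This is free and needs only the gene identifiers. Drop models with substantial ribosomal, organellar or high-copy repeat matches, and count close duplicates as one candidate. Then set aside the familiar fermentation genes and take the eight with the best combination of fold change, adjusted P and abundance for which you can design specific primers, giving no extra credit for moving together.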